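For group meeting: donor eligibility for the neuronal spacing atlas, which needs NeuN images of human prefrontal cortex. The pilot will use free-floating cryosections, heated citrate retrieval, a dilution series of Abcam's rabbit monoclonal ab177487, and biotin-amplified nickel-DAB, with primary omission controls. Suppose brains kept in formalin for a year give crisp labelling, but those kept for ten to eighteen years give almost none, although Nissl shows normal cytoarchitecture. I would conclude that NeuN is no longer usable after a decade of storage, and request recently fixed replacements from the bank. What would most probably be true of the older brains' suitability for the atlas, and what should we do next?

Normal Nissl staining tells me that the neurons are still there, so the failure concerns detection. Crisp labelling at one year shows that the reagents work, while the dilution series and amplified nickel-DAB make a simple shortage of sensitivity less likely. Omission controls only address background. Postmortem delay could contribute, but a clean split by storage time points towards prolonged fixation.

Does that mean NeuN itself is unusable? The pilot tests one monoclonal antibody, and therefore one epitope, after one retrieval treatment. Years in formalin can mask or chemically alter one stretch of a protein while leaving others recognisable, and antibodies against the same target can differ greatly in their tolerance of fixation, though labs disagree on how far this holds for NeuN after such long storage. Adding more antibody or amplification cannot compensate if that particular site is inaccessible. Heated citrate is also not the limit of retrieval, since alkaline buffers often recover staining that citrate does not.

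Irreversible damage remains possible, especially if the formalin became acidic, and NeuN staining is sensitive to long fixation. But this result cannot distinguish general loss from the failure of this clone under these conditions. Replacing the donors would sacrifice scarce tissue and could change the composition of the cohort.

I think it more likely than not that at least some older brains remain suitable with a different antibody, though I cannot promise complete recovery. Before requesting replacements, I would stain adjacent old and recent sections with independent NeuN antibodies, including a polyclonal, under citrate and alkaline Tris-EDTA retrieval. Because missed neurons would inflate the measured spacing, I would judge the best combination against Nissl neuron counts, layer by layer. The older donors should stay provisionally eligible, with replacements sought only for those that fail that comparison.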